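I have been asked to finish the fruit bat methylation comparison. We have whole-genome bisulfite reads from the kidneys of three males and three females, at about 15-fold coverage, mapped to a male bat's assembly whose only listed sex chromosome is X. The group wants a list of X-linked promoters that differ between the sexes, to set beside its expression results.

Read depth follows copy number, so Y sequence attracts few female reads wherever the assembler put it. Megabases of our "X", or of an autosome, could really be Y. Before trusting promoter coordinates, I'll normalise each bat to its autosomal depth and compare the sexes window by window, keeping uncovered sites. Wherever females fall below about 30% of male depth, I'll withhold the block from the comparison and check it by male-specific PCR. Some real Y misses that threshold, so borderline blocks need testing too.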